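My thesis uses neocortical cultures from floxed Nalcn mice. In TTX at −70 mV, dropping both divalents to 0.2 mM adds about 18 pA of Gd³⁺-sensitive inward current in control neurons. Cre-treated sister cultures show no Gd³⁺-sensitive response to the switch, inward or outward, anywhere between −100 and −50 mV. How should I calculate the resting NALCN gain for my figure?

Use the response you measured at −70 mV. That reading falls short when reduced divalents also bring on a Gd³⁺-sensitive outward current that offsets NALCN near rest. Deleting NALCN would expose such a current, yet your Cre-treated neurons show none at any tested voltage, so extrapolating from −100 mV would only add assumptions.

In each control neuron, subtract the holding-current shift with Gd³⁺ from the shift without it. Plot those values, with their mean of about −18 pA and its confidence interval, beside the knockout values, which support attributing the gain to NALCN.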